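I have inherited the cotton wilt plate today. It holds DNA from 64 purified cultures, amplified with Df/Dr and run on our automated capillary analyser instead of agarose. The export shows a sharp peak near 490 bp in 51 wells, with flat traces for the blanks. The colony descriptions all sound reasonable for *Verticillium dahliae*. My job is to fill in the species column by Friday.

A peak arises whenever the primers copy a fragment, and the instrument reports its length. Df/Dr can make this fragment from *Gibellulopsis nigrescens*, a similar-looking cotton inhabitant, as well as *V. isaacii* and *V. longisporum* A1/D1. Sharper sizing therefore cannot give me names. I will enter "presumptive", order ITS1/ITS4 sequencing for every culture I must name, and place the reads in a tree of trusted *Verticillium* and *Gibellulopsis* sequences. Those clustering with *V. dahliae* get that label once a controlled A1f/A1r reaction excludes *V. longisporum*.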